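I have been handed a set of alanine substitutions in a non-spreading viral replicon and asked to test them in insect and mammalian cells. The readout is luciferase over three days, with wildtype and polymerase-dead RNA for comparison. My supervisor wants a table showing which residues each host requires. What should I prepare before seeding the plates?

Every entry in my table assumes that the RNA making the light is the RNA I put in. That fails for at least one chikungunya double-alanine replicon: it is defective in mammalian cells and looks healthy in mosquito cells, where wildtype can almost wholly replace it by day three. My constructs may be stable, but neither planned control would tell me.

So I need spare wells for RNA at 24, 48 and 72 hours. Whenever a mutant works in only some lines, I will amplify across its mutation from their later samples and inspect the Sanger traces for mixed peaks. The input transcript and a reaction lacking reverse transcriptase go alongside.

If I see wildtype, I cannot report that signal as mutant fitness. A fresh, verified clone is worth trying, though it could revert and needs the same check. If I see only mutant, I still need quantitative RT-PCR clearly above the dead control to exclude leftover input, followed by the remaining coding sequence to look for compensation.

I will seed duplicate plates and reserve one set for RNA.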